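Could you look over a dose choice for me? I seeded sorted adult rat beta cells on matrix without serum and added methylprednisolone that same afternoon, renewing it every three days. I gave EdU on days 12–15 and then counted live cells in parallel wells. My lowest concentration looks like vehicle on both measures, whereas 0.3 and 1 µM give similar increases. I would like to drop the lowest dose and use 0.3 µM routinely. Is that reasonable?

A curve that starts flat and then rises to a plateau usually means that the lowest dose is too weak and the upper doses saturate the response. These cells can also give flat results when first exposed around day 6, having lost glucocorticoid responsiveness while staying alive. You dosed at seeding, so that explanation is excluded and your reading stands. Report no detectable effect at the lowest concentration, with its uncertainty across preparations. Go ahead with 0.3 µM, keeping your present schedule and vehicle controls.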